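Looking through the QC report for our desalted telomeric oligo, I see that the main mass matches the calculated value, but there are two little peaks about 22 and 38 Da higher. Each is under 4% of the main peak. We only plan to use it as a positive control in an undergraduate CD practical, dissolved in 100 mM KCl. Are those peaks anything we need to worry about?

No, they're nothing to worry about. Peaks at +22 and +38 Da are the sodium and potassium adducts of your oligo, where one metal ion has replaced a proton. They come from traces of salt and are routine in oligo mass spectra. The DNA itself is the same, and that little salt is negligible in 100 mM KCl. Desalted material is fine for a CD practical.

I'd make it up at about 5 µM strand in your KCl with 10 mM potassium phosphate at pH 7, aiming for an absorbance of roughly 0.8 to 1 at 260 nm in a 1 cm cell. Heat it to 95 °C for five minutes and let it cool slowly, ideally the day before. Scan from 220 to 320 nm, average three scans and subtract a buffer blank.

If it's the usual four-repeat human sequence, expect a positive peak near 290 nm, a shoulder around 270 nm and a dip near 240 nm. Anneal one batch for the whole class and run it once beforehand, so the students have a reference spectrum to compare with theirs.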